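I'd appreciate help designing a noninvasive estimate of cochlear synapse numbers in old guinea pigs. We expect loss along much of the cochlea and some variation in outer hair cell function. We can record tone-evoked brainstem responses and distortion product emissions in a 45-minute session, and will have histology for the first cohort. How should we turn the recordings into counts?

You have two kinds of damage feeding one signal, and the usual instinct is to turn up the input until the unwanted kind hardly matters. The price may be that the wanted kind becomes harder to see as well, since a strongly driven response can pool activity over a wider territory.

For your animals, that instinct would mean measuring wave 1 at 80 dB SPL. Your estimates might be needlessly rough, and you could end up buying an envelope following system to fix them.

Mice with broad loss give a useful lead. Their wave 1 amplitude at 60 dB SPL predicts counts better than amplitude at 80 or growth slopes, and performs much like the best envelope following response. Narrower excitation is only one possible reason, and I can't promise the same optimum in guinea pigs.

Collect 60, 70 and 80 in the first cohort, averaging more before giving up on a faint wave. For each level, regress counts on amplitude and emission threshold at the matching frequency. Use ten-fold cross-validation grouped by animal, picking the level inside the training folds, and keep the model only if it beats both the mean count and emissions alone.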